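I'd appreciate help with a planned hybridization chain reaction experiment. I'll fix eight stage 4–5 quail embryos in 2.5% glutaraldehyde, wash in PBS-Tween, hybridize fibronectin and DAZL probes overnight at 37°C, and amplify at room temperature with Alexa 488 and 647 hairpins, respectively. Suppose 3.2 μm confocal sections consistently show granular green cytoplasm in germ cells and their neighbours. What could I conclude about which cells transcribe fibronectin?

The step that concerns me is the fixation. Glutaraldehyde reacts with tissue amines to make strongly fluorescent products, which are readily excited at 488 nm and emit across the green channel. At 2.5%, with no quenching, that background could easily match or exceed a real HCR signal, and PBS-Tween won't wash it out. Early quail cells, including germ cells, also contain yolk granules that fluoresce, especially after this fixation. Granular green cytoplasm in germ cells and their neighbours is therefore what I would expect even with no probe, and it would be just as consistent across eight embryos.

The heavy crosslinking also restricts probe access to RNA, so true signal is likely to fall as background rises. A convincing DAZL pattern would not validate the green channel, because autofluorescence is much weaker in the far red.

Hairpins sticking or polymerizing without a probe could also produce dots. With properly snap-cooled hairpins, this is normally minor, although leftover aldehyde groups may increase sticking. I would rank it well below the tissue's own fluorescence.

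You could not conclude from these images which cells transcribe fibronectin. The likeliest source of the granules is fixative and yolk autofluorescence, and any real expression would be hidden within it. Fix fresh embryos in 4% paraformaldehyde instead, and image an embryo with neither probes nor hairpins, plus a hairpin-only embryo, at identical settings. Consider moving fibronectin to 647 and DAZL to 546, since fibronectin is the signal in question. Borohydride may partly rescue embryos already fixed, but won't undo the crosslinking. Probe-dependent puncta within DAZL-positive cells, checked through a z-stack to exclude overlapping neighbours, would then support fibronectin expression by the germ cells themselves.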